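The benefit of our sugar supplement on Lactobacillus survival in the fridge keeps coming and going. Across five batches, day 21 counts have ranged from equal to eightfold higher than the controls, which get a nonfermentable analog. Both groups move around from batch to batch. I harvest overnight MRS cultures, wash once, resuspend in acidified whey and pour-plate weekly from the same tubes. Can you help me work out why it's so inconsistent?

My best bet is that the cells enter the fridge in a different state each time. Overnight MRS cultures vary in acid exposure and time in stationary phase, which strongly affect survival and would explain why your controls move too. Start from frozen stock, inoculate at a fixed OD from one preculture, and harvest two hours after growth plateaus, using one MRS lot.

Next is pH during storage. Fermentable sugar supplies energy to expel protons but also produces acid, so the net benefit can depend on the whey's buffering. Residual lactose or MRS glucose could also feed your controls. Freeze one whey batch in aliquots, match the acid and starting pH, wash twice and standardize cell density.

Sampling may add the rest. Reopening tubes introduces oxygen and warmth, while hot agar kills injured cells. Use a separate tube per time point with equal headspace, vortex consistently to break chains, and spread-plate.

To separate these, harvest one culture at early stationary phase and six hours later, then store both in the same whey with sugar or analog, in triplicate. Track pH and log loss from day zero, plating both ways on day 21. A harvest effect implicates cell state, falling pH with sugar suggests acidification, and lower pour-plate counts indicate injury. If variation persists, compare whey lots and analyze treated versus control differences within each batch.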